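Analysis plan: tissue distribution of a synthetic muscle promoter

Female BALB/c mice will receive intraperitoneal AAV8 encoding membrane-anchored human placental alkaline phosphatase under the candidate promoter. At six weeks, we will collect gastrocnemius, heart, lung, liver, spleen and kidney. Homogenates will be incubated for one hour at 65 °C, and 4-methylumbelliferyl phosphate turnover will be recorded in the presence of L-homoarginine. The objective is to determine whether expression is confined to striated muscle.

Each organ will be compared with the same organ from several vehicle-injected mice, processed in parallel. This matters most for kidney, where endogenous phosphatase activity can remain high after both suppression steps. Assigning all residual activity to the reporter would overstate renal expression, and neither reagent blanks nor other tissues would expose the error. Existing evidence is sparse and comes from C57BL/6 males, so our controls will establish the baseline in BALB/c females.

Reaction rates will be calibrated against placental phosphatase standards and expressed as enzyme per milligram of protein. The endpoint for each organ will be the vector group mean minus the vehicle group mean, with a 95% confidence interval.

Before homogenization, a portion of every organ will be fixed for whole-tissue and section histochemistry. Each staining batch will contain vehicle tissue and a known positive specimen.

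Kidney will be classified by rules fixed in advance:

- Renal expression will be declared only when activity exceeds vehicle and is corroborated by staining or reporter mRNA.
- Comparably high activity in both groups with negative staining will be classified as background. Kidney will then be omitted from specificity comparisons, with the reason given and a note that high, variable background can mask weak expression.
- If controls are missing or the readouts conflict, kidney will remain unresolved, and we will claim neither expression nor its absence.

Elevated activity in any organ with low vehicle readings will stay in the analysis.

Organs without detectable expression, particularly liver, will undergo qPCR for vector genomes. Silence will count toward promoter restriction only where genomes are present. Elsewhere, the promoter will be recorded as untested.

Conclusions will apply to intraperitoneal AAV8 at the administered dose, because a different capsid, route or dose may expose activity in additional tissues.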